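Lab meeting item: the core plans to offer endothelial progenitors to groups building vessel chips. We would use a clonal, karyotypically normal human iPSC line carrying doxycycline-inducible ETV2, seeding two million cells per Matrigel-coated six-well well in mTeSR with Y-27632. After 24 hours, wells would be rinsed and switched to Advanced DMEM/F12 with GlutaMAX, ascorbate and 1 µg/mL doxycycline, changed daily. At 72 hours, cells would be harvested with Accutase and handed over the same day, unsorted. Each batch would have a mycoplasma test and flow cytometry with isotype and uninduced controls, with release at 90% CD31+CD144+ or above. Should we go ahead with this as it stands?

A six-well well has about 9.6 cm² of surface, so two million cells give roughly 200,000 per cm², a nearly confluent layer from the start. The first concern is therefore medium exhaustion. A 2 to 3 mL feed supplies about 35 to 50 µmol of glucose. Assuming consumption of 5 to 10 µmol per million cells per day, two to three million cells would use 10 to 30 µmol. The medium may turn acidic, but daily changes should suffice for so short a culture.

Adequate feeding does not establish that nine cells in ten will convert, which unsorted release requires. On paper the medium looks a sensible choice, and no stated fact suggests otherwise. What has emerged only from experiments, and on limited evidence so far, is that Advanced DMEM/F12, which contains insulin, can give roughly 30% CD31+CD144+ cells when ETV2 alone drives conversion, while plain DMEM/F12 without insulin can give over 95%, at the cost of no increase in cell number. The reason for the gap is not fully understood, and its size may differ between clones. Since this protocol has no mesoderm step or added growth factors, the risk applies directly, and batches could routinely fail release.

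The core should therefore change the medium before launching. Dense seeding stays, followed by three days in plain DMEM/F12 with 1 µg/mL doxycycline, replaced daily and with no insulin-containing supplement. Production should be budgeted on recovering fewer cells than were plated. A first run with sister wells in the original medium, read by the planned flow panel, will show whether this line behaves the same way.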